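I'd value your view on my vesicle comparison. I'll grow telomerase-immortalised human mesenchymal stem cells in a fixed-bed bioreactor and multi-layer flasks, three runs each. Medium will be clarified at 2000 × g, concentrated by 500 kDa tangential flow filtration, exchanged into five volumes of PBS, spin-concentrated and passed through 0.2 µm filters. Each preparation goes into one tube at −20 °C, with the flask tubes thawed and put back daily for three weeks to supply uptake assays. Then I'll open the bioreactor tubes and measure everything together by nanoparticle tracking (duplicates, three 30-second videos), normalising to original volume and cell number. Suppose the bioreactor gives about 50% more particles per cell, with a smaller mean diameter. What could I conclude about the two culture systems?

Let's write out the history of each tube. Both kinds of preparation get the same clarification, concentration and filtration, and both are measured together. But the bioreactor tubes are thawed once, while the flask tubes are thawed and refrozen about 21 times.

A single freeze and thaw can lose or aggregate some vesicles. If that were all, we would expect a modest effect on both sides that largely cancelled. Here it cannot cancel, because the extra twenty or so cycles fall entirely on the flask material. Plain PBS at −20 °C offers little protection: slow freezing concentrates salts and vesicles, and phosphate crystallisation lowers the pH. Repeated cycles promote rupture, fusion, aggregation and loss to the tube wall. We would expect fewer counted particles and probably a larger mean diameter in the flask tubes, which is exactly the pattern that makes the bioreactor look better.

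How much damage would we need? If the true yields were equal, losing one third of the flask particles would give the bioreactor a 50% advantage. Over twenty extra cycles, that is only about 2% per cycle, which is entirely plausible, and the loss could well be greater. All three flask runs share this history, so the bias would look reproducible. Measuring on the same day and normalising to volume and cell number would not remove it.

We therefore cannot conclude that the bioreactor produces more or smaller vesicles. Handling alone could explain both findings, and could even conceal a higher flask yield. We should divide every preparation into single-use aliquots before freezing, preferably at −80 °C, keep separate aliquots for uptake assays, and compare the systems either fresh or after one thaw and matched storage. If the flask tubes have already been cycled, we need new flask preparations, because their original counts and sizes cannot be reliably recovered.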